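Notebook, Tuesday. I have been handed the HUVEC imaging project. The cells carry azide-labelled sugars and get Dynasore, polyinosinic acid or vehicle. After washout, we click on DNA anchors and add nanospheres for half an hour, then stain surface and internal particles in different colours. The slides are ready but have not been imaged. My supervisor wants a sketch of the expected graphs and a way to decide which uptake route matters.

My first impulse is to draw internal bars going down and surface bars going up. But that assumes treated cells capture spheres as well as controls do. A covalent anchor does not guarantee this, and these cells met the drugs before they met the anchors. Such pretreatment can depress binding despite washout. I will draw both bars below vehicle, with a question mark on the surface height. The evidence is narrow and the cause unknown, so the slides must settle it.

For each colour, I need background-corrected intensity per cell divided by its vehicle value. I will call the surface ratio S and the internal ratio I. If they drop together, poor attachment might explain everything. If I drops much further, entry is probably affected too.

Can I just divide I by S? That is only approximate, since uptake does not scale proportionally with binding. I should vary anchor concentration in vehicle cells and ask whether drugged cells internalise less at matching surface signal. I will also order a fluorescent complementary strand to check anchor loading before naming any route.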